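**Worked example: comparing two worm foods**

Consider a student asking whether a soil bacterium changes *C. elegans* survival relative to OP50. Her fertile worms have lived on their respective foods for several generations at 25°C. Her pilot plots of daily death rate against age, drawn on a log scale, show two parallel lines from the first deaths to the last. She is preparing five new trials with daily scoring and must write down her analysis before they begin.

Diet comparisons at 25°C often call for an early-weighted Wilcoxon test, because a mortality difference confined to young adults gets diluted in the logrank test. Here, however, the parallel lines show that the ratio of death rates stays constant with age. That is the condition under which logrank works best, and extra weight on early deaths would sacrifice power. She should prespecify the ordinary logrank test, using `survdiff(Surv(day, dead) ~ food + strata(trial), data = assay, rho = 0)` in R, and report the difference in Kaplan-Meier mean lifespan with its confidence interval.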